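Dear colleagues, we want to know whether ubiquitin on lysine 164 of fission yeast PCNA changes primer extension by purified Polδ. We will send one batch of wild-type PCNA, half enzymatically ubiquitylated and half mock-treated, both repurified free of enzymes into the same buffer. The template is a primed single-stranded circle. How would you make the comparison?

Thanks for asking. Ligase carryover is the common concern, but your repurification deals with it.

Comparisons with and without a function can mislead when the change that removes it disturbs something else. In leaves, for instance, mutations intended to blind the enzyme ThsA to its signal can activate it, possibly by releasing a restraint. Similarly, pcn1-K164R can slow yeast replication far more than losing the ubiquitin ligase does, probably by impairing PCNA, though reports vary and users of that allele should check.

That problem requires an altered protein. Both your samples retain the native lysine and differ only in ubiquitin, so a direct comparison will do. We'll run matched time courses with equal PCNA, clamp loader and Polδ, and you can attribute a reproducible difference to ubiquitylation.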